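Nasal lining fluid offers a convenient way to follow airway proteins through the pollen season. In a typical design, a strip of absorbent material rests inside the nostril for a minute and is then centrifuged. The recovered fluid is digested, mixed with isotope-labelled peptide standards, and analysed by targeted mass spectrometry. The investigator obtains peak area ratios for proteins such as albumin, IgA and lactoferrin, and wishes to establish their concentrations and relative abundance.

Labelled standards added after collection cannot account for protein left in the strip. Because absorbents retain some proteins more than others, even a uniformly applied strip can distort both concentrations and ratios. Normalising to total protein does not remove a selective loss.

The collection material must therefore be chosen analyte by analyte. Obtain fluid without an absorbent, for example by gentle aspiration, covering low and high concentrations. Divide each specimen into equal volumes. Apply one to each candidate strip, at a loading similar to real use, and reserve one as a control with no strip. Centrifuge and digest all portions identically, then measure them in one calibrated batch.

For every target, calculate:

Recovery (%) = 100 × concentration from the strip / concentration in the control.

Accept a material where recovery is high and consistent across specimens. A single strip type is adequate only if it passes for the entire panel. Otherwise, collect with separate materials and never combine their fluids. Preferences may not transfer between products, so repeat the check for any new brand or target.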